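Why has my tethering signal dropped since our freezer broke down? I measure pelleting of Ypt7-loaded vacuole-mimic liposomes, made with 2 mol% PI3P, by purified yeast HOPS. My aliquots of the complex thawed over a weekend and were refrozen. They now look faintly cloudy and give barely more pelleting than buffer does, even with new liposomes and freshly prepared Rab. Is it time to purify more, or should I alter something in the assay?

Most people would first test an aliquot of the complex that never thawed, and that is the right move here.

There is a similar-looking situation in which blaming the protein wastes time. Yeast CORVET can seem inactive on standard liposomes because it requires about 10 mol% PI3P together with the full dilinoleoyl vacuole-mimic background. But you are working with HOPS, which does not share that requirement for tethering. Your 2 mol% recipe can stay as it is.

Cloudiness after an accidental thaw points to aggregation. Clear an aliquot by centrifugation, measure how much protein remains soluble, and look for degraded or missing subunits on a gel. Then borrow or purify some good HOPS and compare it with yours at equal concentration on one batch of Ypt7 liposomes, including tubes without tether and without Rab.

If the good sample tethers and yours does not, discard the refrozen stock. If neither works, check the GTP, the nucleotide exchange step and the centrifuge settings.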